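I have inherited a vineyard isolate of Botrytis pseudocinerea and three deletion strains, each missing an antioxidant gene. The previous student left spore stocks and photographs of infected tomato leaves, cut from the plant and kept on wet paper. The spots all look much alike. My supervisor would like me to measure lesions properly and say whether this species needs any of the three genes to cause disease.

More cut tomato leaves might only give me a more precise false negative. In B. cinerea, that tissue can mask detoxification defects that are clear on other, attached hosts, including the defect from losing AP1. My priority is therefore a parallel host panel. The evidence is narrow and concerns another species, so I will pilot it first.

1. I will confirm that independent transformants agree and that unstressed germination and growth are normal. A generally sick strain would be uninterpretable.

2. I will test every strain simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis, with three runs, five plants per host and at least three inoculations per plant and strain. Adding attached tomato will check whether cutting matters.

3. I will use ungerminated conidia at 100,000/mL, since six hours of pregermination increases oxidant tolerance. Bean and tomato get 20 µL droplets in Gamborg's B5 with 25 mM glucose. Arabidopsis gets B5 with 50 mM glucose and 0.3% agar. N. benthamiana gets spore-bearing water-agar plugs over 10 µL of the bean medium.

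4. After 48–60 hours, I will subtract droplet area from infected area and divide by the parent's mean for that host and run. I will also record what fraction of sites form lesions.

5. My model will contain strain, host and strain × host, allowing for run and plant. A supported interaction means reporting effects host by host. Any claim of dispensability will name the assays.

6. Finally, I will compare normal Arabidopsis with an RBOHD activation-impaired line, avoiding the knockout's altered growth and hormones. The parent may gain too, so I need R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with its confidence interval. A value above one would suggest that the host's burst restrains the mutant preferentially. I expect partial recovery at best.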